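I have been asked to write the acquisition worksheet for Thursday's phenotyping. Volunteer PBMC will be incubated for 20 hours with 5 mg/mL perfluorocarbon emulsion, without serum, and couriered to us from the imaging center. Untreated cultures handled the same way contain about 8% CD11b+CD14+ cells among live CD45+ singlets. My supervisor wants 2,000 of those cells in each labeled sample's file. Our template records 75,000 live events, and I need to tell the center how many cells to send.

A monocyte appears in my file only if it comes off the flask and still displays CD14. A night with the emulsion may interfere with both: the cells may cling even to ultra-low-attachment plastic after scraping, and they may pull CD14 inside. Nobody has settled the cause, but the measured fraction can end up around a tenth of the control's, or less.

That rules out our template. At 8% it seems to offer 6,000 monocytes, three times the target. Multiplying my baseline by 0.06–0.12, however, predicts about 0.5–1%, or just 360–720 cells.

I will confirm the 8% in an unlabeled flask cultured and harvested alongside the others. For now I will use the cautious factor of 0.05, giving 2,000 / (0.08 × 0.05) = 500,000 live events. If I assume 85% viability and 60% retention through staining and gating, I need 500,000 / (0.85 × 0.60), so I will request a million cells per tube. The stopping gate will be 2,000 monocytes.

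There is little evidence behind that factor, so I want paired cultures from several volunteers, all taking the courier trip. Later worksheets will use a number slightly under the worst labeled-to-unlabeled ratio.

Good viability, uniform labeling and responsive T cells would tell me nothing about this loss. I will therefore compare absolute monocyte yields as well as percentages, and ask the center to examine the emptied flasks and send a cold EDTA rinse for staining. I will also add CD64 and HLA-DR. Monocytes on the plastic would mean adherence, while normal numbers with faint CD14 would mean marker loss.

I cannot promise a rescue, since no harvesting fix is validated. If cells really are missing, my 2,000 may be atypical. I will keep this correction away from the lymphocyte, total CD11b+ and CD11b+CD16+ gates, and pilot again if we shorten the incubation, switch labels or purify monocytes.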